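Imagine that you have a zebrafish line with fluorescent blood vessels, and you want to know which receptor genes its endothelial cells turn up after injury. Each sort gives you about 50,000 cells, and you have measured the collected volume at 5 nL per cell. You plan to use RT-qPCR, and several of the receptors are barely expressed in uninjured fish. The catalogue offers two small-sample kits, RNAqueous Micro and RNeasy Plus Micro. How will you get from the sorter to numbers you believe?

Most of you would pick the kit that comes with DNase and consider genomic DNA dealt with. Yet RNAqueous Micro can leave DNA after its digest, and some can survive a second one. That DNA would raise your low baselines and hide part of the injury response. Start with RNeasy Plus Micro, whose gDNA Eliminator column alone tends to leave only traces at low input. This preference rests on a little work with whole embryos, so you must try it on your cells.

Sort straight into lysis buffer, never adding more volume than the buffer itself. Divide 350 µL by 5 nL and your limit is 70,000 cells, so you fit. For bigger sorts, use more buffer.

Now comes the part that matters most. At your real cell number, make about five extractions with the column and five without. Split every eluate, and give half a heat-labile double-strand-specific DNase such as Heat&Run, which needs no cleanup. Put 2 ng of each RNA into qPCR with no reverse transcription, and include no-template wells. Assay a reference gene, using primers that amplify genomic DNA, and also a multicopy repeat. Why both? The gene can be silent while DNA is still there, whereas the repeat offers many targets per genome.

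For each assay, the fraction left is about 2^(Cq untreated − Cq treated), so a ten-cycle delay would mean roughly a thousandth. If you see only a faint repeat signal, the extra digest is optional. If the gene comes up too, digest and test again.

Finally, check yield and integrity by high-sensitivity capillary electrophoresis, aiming for a score of at least 8. That mostly describes ribosomal RNA, so also assay both ends of one transcript in oligo-dT-primed cDNA. You want the 5′ end to lag by about a cycle or less, depending on the assay. Redo the pilot if you change tissue or input, because the column can saturate.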